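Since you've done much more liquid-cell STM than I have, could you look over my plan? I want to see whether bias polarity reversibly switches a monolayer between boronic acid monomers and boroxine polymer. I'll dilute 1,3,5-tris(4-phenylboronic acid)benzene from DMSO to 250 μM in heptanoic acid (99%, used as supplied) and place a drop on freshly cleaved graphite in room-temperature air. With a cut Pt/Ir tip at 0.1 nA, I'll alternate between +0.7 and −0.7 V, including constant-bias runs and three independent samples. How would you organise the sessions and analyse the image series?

I'd think first about water, which the undried acid, hygroscopic DMSO and air all supply. It shifts the boroxine equilibrium, but it is also needed for depolymerization. To mimic switching, it would have to fluctuate in step with polarity, whereas gradual uptake produces drift that your constant-bias runs will reveal. I wouldn't dry the solvents.

Both solvents also hydrogen-bond to boronic acids, and the acid can assist exchange, while graphite templates packing. These influences persist at both polarities, so they should mainly set rates and coverage. The tip can disturb molecules, but equal current and bias magnitude keep that broadly comparable, and constant-bias scanning checks it.

I'd go ahead, using a fresh drop and surface each session, fixing the DMSO fraction and logging humidity. Once drift settles, I'd image one region continuously through at least three cycles, initially allowing fifteen minutes per polarity and varying the starting sign. I'd include equally long constant-bias runs, then inspect a distant area to assess locality. After calibrating against graphite, I'd classify monomer, polymer and unresolved areas by lattice spacing and symmetry, since contrast itself can change with bias. Polymer fraction repeatedly following sample polarity, beyond constant-bias drift, would demonstrate reversible switching.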